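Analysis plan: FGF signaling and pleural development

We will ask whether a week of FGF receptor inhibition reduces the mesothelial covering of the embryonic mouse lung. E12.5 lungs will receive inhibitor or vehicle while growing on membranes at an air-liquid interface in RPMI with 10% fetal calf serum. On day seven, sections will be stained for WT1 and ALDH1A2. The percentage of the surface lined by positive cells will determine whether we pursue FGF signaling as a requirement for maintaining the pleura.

Coverage will be analyzed only if mesothelium can be identified reliably in vehicle controls. After about a week in these conditions, WT1 and ALDH1A2 fail to reproduce their in vivo patterns even without treatment, although that assessment is visual and unquantified. An unlabeled surface therefore cannot simply be attributed to the inhibitor.

We will first grow several independent vehicle explants for seven days. These will be processed identically to uncultured E14.5 lungs and uncultured lungs from around birth, stained in the same run, and scored blind. Failure at E14.5 will prompt staining repairs. A similar departure in both older lungs and explants will suggest tissue age. A marker qualifies only if it labels the pleural lining in both explants and uncultured lungs.

If neither qualifies, we will try a shorter culture or an independent mesothelial lineage label, neither of which is a proven remedy.

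Why would control explants stain abnormally? The cause is unknown, so we cannot equate missing signal with missing cells. Unless controls provide an identifiable layer, we will drop this end point and study the pleura in uncultured lungs.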